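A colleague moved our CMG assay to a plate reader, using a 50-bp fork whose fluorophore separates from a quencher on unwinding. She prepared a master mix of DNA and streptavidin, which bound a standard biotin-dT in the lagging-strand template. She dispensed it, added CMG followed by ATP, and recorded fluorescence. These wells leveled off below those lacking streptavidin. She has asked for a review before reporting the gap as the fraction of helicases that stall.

Repeat the plate with CMG loaded before any roadblock enters the wells. A fork that never acquired a helicase stays just as dark as one with a stalled helicase. On DNA this short, the master mix could remove around half the amplitude, probably by obstructing loading.

Prepare by replacing streptavidin with traptavidin. Streptavidin escapes from standard biotin-dT in double-stranded DNA, despite being stable on single strands, and fluorescence will not reveal the loss. Expose the bound duplex to free biotin without CMG, matching the temperature and length of the read, and inspect it on a gel. Substantial release calls for a PEG4 spacer. Long reads favor a covalent adduct, but pre-attachment prevents reversing the order, so it needs a long tether well away from the junction.

For the run, hold 5 nM uncoated fork with 50 nM CMG and 0.1 mM ATPγS at 37°C for two hours. Introduce excess traptavidin under conditions that a pilot gel shift shows to be saturating, trying 5–10 minutes initially. At 30°C, inject ATP to 2.5 mM with excess biotin and single-stranded competitor for single turnover, and read for ten minutes.

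Put both orders and roadblock-free wells on the same plate. The size of the effect depends on geometry, so this comparison is her evidence: a deficit unique to premixed wells implicates loading. Add a leading-strand roadblock, which should suppress the signal strongly.

Stop duplicate wells with 0.5% SDS, 20 mM EDTA and micromolar single-stranded competitor, then resolve them unheated on a native gel. With the dye on the biotinylated strand, bypass gives a protein-shifted product. The shifted fraction should match with and without free biotin if binding was complete before unwinding.

Should a lag persist, measure melting with and without the protein before calling it steric, since a stabilized duplex also slows CMG.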